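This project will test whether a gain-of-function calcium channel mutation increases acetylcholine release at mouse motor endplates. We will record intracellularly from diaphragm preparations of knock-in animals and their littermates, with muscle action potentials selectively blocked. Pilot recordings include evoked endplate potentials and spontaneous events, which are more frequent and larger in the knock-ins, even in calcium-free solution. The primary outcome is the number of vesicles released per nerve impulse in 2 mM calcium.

Quantal size, q, will come from evoked responses under conditions where most stimuli fail. At hyperexcitable fly synapses, spontaneous events can remain oversized without external calcium, probably because they contain several vesicles. Dividing by them could hide an increase in release. That evidence is indirect and may not extend to mice, so we will check it here.

1. We will record the mean evoked amplitude, V, in 2 mM calcium.
2. We will lower calcium to reach about 80% failures, titrating each genotype on its own because knock-ins may still release several vesicles where littermates mostly fail. Tetrodotoxin will be omitted.
3. Stimulating well above threshold, we will gather about 100 responses at the expected latency. The center of the first histogram peak above failures will define q.
4. We will confirm that further calcium reduction increases failures without moving this peak.
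5. We will calculate m = V/[q(1 − V/D)], where D is reversal minus resting potential, requiring comparable resting potential and input resistance between solutions.

If spontaneous amplitudes match the first peak, the conventional mini-based calculation will be adequate.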